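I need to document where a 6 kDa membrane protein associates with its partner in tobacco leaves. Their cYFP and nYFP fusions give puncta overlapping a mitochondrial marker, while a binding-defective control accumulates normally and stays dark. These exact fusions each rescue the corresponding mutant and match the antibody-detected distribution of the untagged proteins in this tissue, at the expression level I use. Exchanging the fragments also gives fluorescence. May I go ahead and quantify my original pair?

Yes, quantify the original pair. Imaging both fragment assignments against every marker matters when the effect of tagging is unknown, because a fragment on a tiny membrane protein can conceal a destination while the complex still fluoresces. Your fusions already function and distribute like the native proteins under the relevant conditions. That answers the question that further swaps and terminal fusions would address.

Keep the validated expression level and imaging time. In three independent experiments, collect live images with the mitochondrial marker, retaining your binding-defective control and adding single-fluorophore samples to check bleed-through. Obtain Pearson and thresholded Manders coefficients from about ten regions, and use Costes randomization to assess chance overlap. A short movie will show whether the yellow puncta travel with mitochondria or merely pass them.

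If the overlap holds, report that the proteins associate at mitochondria. Specify the constructs and include the rescue and antibody data as the basis for using them. Avoid inferring how long the native complex lasts, since the joined YFP fragments scarcely separate.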